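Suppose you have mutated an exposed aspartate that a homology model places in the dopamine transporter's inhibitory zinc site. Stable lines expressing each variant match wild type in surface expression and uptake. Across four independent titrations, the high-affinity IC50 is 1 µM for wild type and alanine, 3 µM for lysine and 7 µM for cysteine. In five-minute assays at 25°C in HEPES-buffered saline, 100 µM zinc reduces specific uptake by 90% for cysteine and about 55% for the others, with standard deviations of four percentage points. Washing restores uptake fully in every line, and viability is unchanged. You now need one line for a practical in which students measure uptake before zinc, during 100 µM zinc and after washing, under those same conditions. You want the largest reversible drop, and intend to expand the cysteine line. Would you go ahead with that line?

The cysteine line has the highest IC50, which means it needs more zinc to reach half of its high-affinity inhibition. What the students will see, though, is how far uptake falls at 100 µM. That concentration is about fourteen times its IC50, enough for roughly 93% of the effect on a simple binding curve, compared with 99% for wild type. Its lower potency therefore costs little, and a modest pipetting error would barely move it along that curve.

More directly, I already have the measurement that matters, at the concentration, temperature and assay time the class will use, in the same buffer. Uptake falls by 90%, against about 55% in the other lines. With standard deviations of four percentage points, a gap of 35 points is far too large to put down to picking a lucky winner among four lines.

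Could that larger drop be misleading? A percentage can flatter a line whose starting signal is tiny, but surface expression and uptake match wild type, so the absolute drop is larger too. Zinc might damage cells or inactivate the transporter permanently, but viability is unchanged and washing restores uptake fully. An exposed cysteine can oxidise, yet any oxidation under these conditions has evidently left a large, reproducible response, and the practical introduces no new oxidant.

I cannot say from these results why cysteine deepens the inhibition. It might change how zinc is coordinated, or how strongly bound zinc hinders the transport cycle, and the homology model could be wrong about the aspartate's role. That would matter if I were claiming to have mapped the binding site. The students only need uptake to fall and recover, and both steps have been shown whichever explanation holds.

I expect noisier numbers from beginners, but I am confident that this line will give them the largest reversible drop of the four. I would go ahead and expand the cysteine line, and run the practical as planned.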